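To isolate small cation currents in neutrophils, physiologists try to eliminate a competing anion current by preventing swelling and swapping chloride for bulkier ions. The channel opens during recording anyway and passes some of the substitute, so outward currents read high.

To disable an iron-sulfur enzyme, biochemists remove one of the cysteines anchoring its metal cluster. Much activity can survive, probably because rebuilding the cluster with excess ingredients fills the damaged site. In each case, something supposedly shut down still works well enough to mislead.

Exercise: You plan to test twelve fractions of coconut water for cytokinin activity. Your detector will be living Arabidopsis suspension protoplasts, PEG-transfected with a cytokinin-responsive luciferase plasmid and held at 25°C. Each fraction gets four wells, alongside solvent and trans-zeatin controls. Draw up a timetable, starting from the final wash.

Solution: The assay relies on a detector being quiet until stimulated, and an incompletely quiet system supplies signal of its own. Like the channel and the damaged enzyme, the unstimulated plasmid remains active. Its luciferase probably builds up and obscures the response, so active fractions could be thrown away as blanks. Here the trouble grows with waiting, which points to the remedy.

Avoid an overnight rest, which raises background light and can mask most of the induction in cells whose own genes still respond. Finish washing in the morning. At hour six, distribute the cells, add 200 µM D-luciferin and begin baseline readings. At hour seven, add fractions, solvent or 1 µM trans-zeatin, and follow the light for up to ten hours.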